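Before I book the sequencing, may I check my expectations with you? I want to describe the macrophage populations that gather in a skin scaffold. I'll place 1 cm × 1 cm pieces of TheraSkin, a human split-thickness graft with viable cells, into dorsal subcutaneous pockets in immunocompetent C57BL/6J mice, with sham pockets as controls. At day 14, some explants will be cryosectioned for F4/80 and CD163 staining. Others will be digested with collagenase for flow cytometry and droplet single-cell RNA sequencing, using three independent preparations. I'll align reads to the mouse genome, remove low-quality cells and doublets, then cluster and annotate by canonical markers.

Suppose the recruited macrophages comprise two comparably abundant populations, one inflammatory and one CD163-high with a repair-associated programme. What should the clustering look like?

One difference between your grafts and shams is that the grafts bring living human cells, which could conceivably be counted as host cells. To create a false macrophage population, they would have to survive in numbers, pass quality filtering and show a convincing mouse myeloid profile. That is unlikely. Immunocompetent mice should have eliminated many by day 14, and the survivors would mostly be fibroblasts or keratinocytes. Human reads also map poorly to the mouse genome, so these cells would tend to be filtered out or form a low-complexity group lacking Ptprc, Adgre1 and Csf1r. A combined human and mouse reference would identify them cheaply, and mouse-specific F4/80 staining gives a separate check.

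Digestion is another difference, since dense graft dermis and loose sham tissue need not release cells equally well, so recovery bias will not necessarily cancel. Collagenase can also induce Fos, Jun and some inflammatory transcripts. However, erasing one of two abundant populations would take a drastic selective loss, and a stress response is unlikely to override their broad programmes. Modestly shifted proportions are more plausible. Flow cytometry shares the digestion bias, so your cryosections are the better check on CD163-positive abundance.

You should therefore see two substantial macrophage clusters, or neighbouring groups of subclusters, in all three preparations. Both should express Csf1r, Cd68 and Adgre1, though at differing levels. One should be enriched for Il1b, Tnf and Cd86, often with Ccr2 or Ly6c2, and the other for Cd163 and Mrc1, probably with Folr2 and Igf1. They may be joined by intermediate cells, and their sizes should be broadly comparable without being exactly equal. Sham comparison will show how much exceeds surgical wounding, bearing in mind that the graft response includes recognition of human tissue. Your expectation is sound, and I would book the sequencing.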